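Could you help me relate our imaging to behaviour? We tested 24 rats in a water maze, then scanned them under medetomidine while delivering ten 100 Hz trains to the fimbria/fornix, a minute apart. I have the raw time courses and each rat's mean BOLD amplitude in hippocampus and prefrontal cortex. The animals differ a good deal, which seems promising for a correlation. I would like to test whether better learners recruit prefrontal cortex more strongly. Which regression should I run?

Look at each rat's first hippocampal response before regressing anything. In about half, expect it to stay high long after the train, probably because of afterdischarges. Such rats have larger late hippocampal responses and can have weaker prefrontal ones. Your promising spread may therefore reflect two states, which could create or conceal a correlation even with train one discarded.

1. Scale the hippocampal traces to their starting baseline, without filtering out slow elevations.
2. With maze scores hidden, look for two clusters in first-response recovery time and label rats brief or prolonged. Use those labels for prefrontal cortex too. If there is only one pattern, keep everyone together.
3. Recalculate amplitudes as 100 × (signal / baseline − 1), using the 12 seconds before each train, and average trains five to ten.
4. Fit prefrontal amplitude ~ maze score × state, and read the slope within each state.

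Report the class counts and pooled slope too, since within-state slopes can mislead if learning ability relates to afterdischarge susceptibility. The BOLD marker is indirect and rests on small samples, so confirm it electrically if you can.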